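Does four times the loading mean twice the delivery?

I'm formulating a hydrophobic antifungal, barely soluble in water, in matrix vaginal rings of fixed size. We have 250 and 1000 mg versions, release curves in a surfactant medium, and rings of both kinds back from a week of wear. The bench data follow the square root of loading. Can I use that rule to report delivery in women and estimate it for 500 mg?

Only if your worn rings agree. Vaginal fluid amounts to under a millilitre and may saturate even while drug is being absorbed, so both versions could deliver the same mass. Run them in plain aqueous medium and treat overlapping curves as a warning. Then assay what remains in the worn rings. For each loading, divide its fitted sink rate constants by its own (1 + γ), chosen to match the mass lost. If both lost the same amount, provisionally predict that for 500 mg too. Evidence across drugs is sparse, so verify with worn 500 mg rings.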